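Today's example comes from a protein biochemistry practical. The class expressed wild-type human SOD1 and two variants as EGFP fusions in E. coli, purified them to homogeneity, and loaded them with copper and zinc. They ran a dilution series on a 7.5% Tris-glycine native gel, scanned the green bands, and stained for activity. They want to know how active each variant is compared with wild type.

If these were mouse cell lysates, I would ask for tdTomato fusions, because endogenous mouse SOD1 runs too close to SOD1-EGFP on such a gel and adds to its clearing. But these proteins are purified, so the fusion is the only dismutase in each lane. EGFP will do perfectly well, and we can proceed as usual. Choose a dilution at which both signals are linear, subtract background, and divide clearing by the matching fluorescence, using the same species throughout. Then express each variant relative to wild type on that gel.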